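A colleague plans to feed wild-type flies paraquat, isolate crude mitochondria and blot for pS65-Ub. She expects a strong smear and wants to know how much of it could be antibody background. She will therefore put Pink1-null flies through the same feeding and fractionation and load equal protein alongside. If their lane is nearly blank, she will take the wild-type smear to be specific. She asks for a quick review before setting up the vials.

Crude fractions mislead when the question is basal accumulation in untreated parkin nulls, where they miss a rise that whole lysate shows plainly. Her signal will come from paraquat-fed wild types, and fractions detect that well. The Pink1 nulls lack the kinase that makes the mark, so a blank lane is expected and raises no concern about a hidden accumulation. Their job is to reveal background, which requires preparing them exactly like the sample. She should fractionate both genotypes as planned and read them on one membrane at one exposure.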